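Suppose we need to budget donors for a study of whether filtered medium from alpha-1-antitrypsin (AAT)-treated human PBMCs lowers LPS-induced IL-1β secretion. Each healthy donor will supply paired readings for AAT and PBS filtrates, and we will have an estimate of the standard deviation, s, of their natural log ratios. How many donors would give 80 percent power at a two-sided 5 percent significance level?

Filtrate multiplies release by (1 − f), so the expected log ratio is ln(1 − f) and n ≈ 2 + 8s²/[ln(1 − f)]².

However, f depends on the preparation. Native Zemaira gives roughly 0.25 to 0.5. Oxidized Zemaira, Prolastin, recombinant and affinity-purified AAT give nothing detectable, and as f approaches zero, n grows without limit.

Thiol content cannot supply f, since free Cys232 is only the likeliest of several oxidation-sensitive explanations. Alternatives need piloting beside Zemaira.

Therefore specify native Zemaira (4 mg/ml, 30 minutes, serum-free, then 3 kDa filtration) and budget with f = 0.25.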